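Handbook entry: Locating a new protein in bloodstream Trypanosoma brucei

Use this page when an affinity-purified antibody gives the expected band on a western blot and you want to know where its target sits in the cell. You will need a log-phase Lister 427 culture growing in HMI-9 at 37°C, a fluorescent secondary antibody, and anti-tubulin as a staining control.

Fluorescence appears only where antibodies can reach. Formaldehyde at 37°C apparently seals the variant surface glycoprotein coat over underlying proteins, even when Triton follows and tubulin stains.

1. Add five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, because cooling must precede cross-linking.
2. Spin at 4°C, wash and resuspend in that buffer to remove serum.
3. Mix 1:1 with ice-cold 6% paraformaldehyde for 10 minutes at 0°C to preserve access.
4. Stain alongside a warm-fixed sample, because few targets have been tested.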